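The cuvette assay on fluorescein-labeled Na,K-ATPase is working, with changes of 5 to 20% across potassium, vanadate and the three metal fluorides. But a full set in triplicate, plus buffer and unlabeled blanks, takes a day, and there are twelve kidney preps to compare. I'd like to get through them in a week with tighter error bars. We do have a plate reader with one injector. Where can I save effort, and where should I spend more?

I'd move the comparison to the plate reader and spend the time saved on repeating it across days. Give the first day to checking one prep against the cuvette, especially your smallest response. Then run all twelve on each of three days, leaving Friday for repeats.

Check aluminum fluoride on that first day too. It may quench fluorescein regardless of conformation, which buffer and unlabeled blanks would miss because neither contains both dye and complex. To see whether it does under your conditions, add each complete fluoride mix to free dye and denatured labeled membranes at matched pH. Keep aluminum fluoride only if neither responds at a fully inhibiting concentration. Otherwise drop it rather than subtracting the quench, since free and bound dye may respond differently.

Five ligands plus buffer, in triplicate, take 18 wells per prep, so four preps fit on a 96-well plate with room for blanks and a shared reference prep. That makes three plates a day. Use black nonbinding plates, 200 µL per well at your cuvette concentration, and about 485 nm excitation and 520 nm emission, with fixed gain and temperature. Shuffle the preps among plates each day.

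Read every well before and after addition, then correct its fractional change using that prep's buffer wells. This matters most, because it cancels loading differences that could swamp a 5% response. A 10 µL addition itself dilutes by nearly 5%, so match volumes carefully. Use the injector for potassium, with its own injected control, and a multichannel pipette for the rest. Shake before reading, and let the pilot time course set the wait for vanadate and the fluorides.

Save effort on unlabeled blanks. Check each prep once and each ligand on one prep, and if background is small and unchanged, keep just a few wells. Skip spectra and full kinetics once you know the plateaus.

Spend more on matching the pH of the stocks, making single-use aliquots, and labeling and washing all preps alike. Measure ATPase activity on unlabeled material too, since labeled contaminants shrink the percent change in less pure preps. Calculate error bars from the three daily means, and remember that beryllium plates are toxic waste.

If replicate responses scatter by more than one or two percentage points, keep the weakest conditions in the cuvette. Preincubating the slow ones in tubes alongside matched controls cuts each reading to about a minute.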